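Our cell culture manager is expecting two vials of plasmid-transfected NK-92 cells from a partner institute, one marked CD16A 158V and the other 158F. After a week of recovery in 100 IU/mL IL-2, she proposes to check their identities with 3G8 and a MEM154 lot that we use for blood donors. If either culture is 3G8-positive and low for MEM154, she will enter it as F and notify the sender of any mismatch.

A quick reading could declare both vials F and blame the sender for a mix-up that never occurred. In these transfectants, V also yields little MEM154 signal, topping out at around five or six times the isotype, and the two variants separate badly. Good performance on donor blood offers no reassurance. Primary NK cells can stain some ten to a hundred times more brightly for CD16, which probably accounts for the difference.

She should make cDNA from each recovered culture and read the codon for position 158. Reference samples must show their known bases, and both the water control and the control without reverse transcriptase must stay blank. The 3G8 tube remains useful as evidence of surface receptor, whichever variant is present.

If she wants a flow check for later passages, she must first show that sequence-verified V and F NK-92 lines separate reproducibly with titrated antibodies at that expression level. For this delivery, she should enter the identities from sequencing and query the sender about the variant only if a sequence contradicts its label.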